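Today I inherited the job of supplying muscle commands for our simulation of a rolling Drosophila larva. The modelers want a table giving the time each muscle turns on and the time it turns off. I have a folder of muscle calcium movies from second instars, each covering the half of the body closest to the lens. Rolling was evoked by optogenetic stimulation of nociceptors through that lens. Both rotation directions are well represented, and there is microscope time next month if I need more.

The off column is the difficulty. I could read both times from every movie, but each shows only one phase of the wave. A larva rolls toward the side where its nociceptors are driven, and here that is the lens side. I should expect about 80% of the folder to show muscles contracting into the C-bend. They then blur together inside the bend, and if I entered that moment as the off time, the simulation would run on the limits of our optics.

So this folder can supply recruitment, while release needs views of muscles emerging from the bend. Those cost about six rolls apiece with the present trigger. I would rather spend next month activating Goro command neurons, which can give both views, perhaps because they bypass information about where the stimulus landed.

Here is my order of work.

1. I will confirm a rate near 60 frames per second, since a turn lasts only about 1.6 seconds.
2. I will score direction and visible phase independently, report the counts before exclusions, and keep the views apart. Having both directions does not mean I have both phases.
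3. I will accept a muscle as active only if it brightens and shortens. In a few identifiable muscles, I will track ΔF/F = (F − F0)/F0, with F0 the baseline, and confirm that it rises toward the bend.
4. I will convert time to (t − t0)/T. Here t0 is when a middle segment's ventral midline is centered, and T is the time until it returns.
5. I will take onsets only from contracting views and leave off times blank until relaxing views support them.

Homologous muscles should fire nearly together across segments, running ventral to dorsal on one side and dorsal to ventral on the other, with opposite directions mirrored. Quiet muscles go in as "undetected in the visible phase," so nobody codes them as zero.

The 80% figure comes from just one preparation and does not transfer to Goro, so I will count my own yield.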